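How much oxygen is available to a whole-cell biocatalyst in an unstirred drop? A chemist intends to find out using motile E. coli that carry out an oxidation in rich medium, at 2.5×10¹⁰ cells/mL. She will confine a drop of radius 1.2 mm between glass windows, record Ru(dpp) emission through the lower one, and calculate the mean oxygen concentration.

The natural first move is to apply c = (I₀/I − 1)/K everywhere, with anoxic intensity I₀ and quenching constant K. This assumes that only oxygen lowers the intensity I.

Now balance diffusive supply, D·c_sat/L², against respiration, k·n, for n cells/mL. Oxygen penetrates a distance L = √(D·c_sat/(k·n)). With D = 2×10⁻⁵ cm²/s, c_sat = 1.5×10¹⁷ molecules/mL and k = 3×10⁵ molecules per cell per second, that is 200 µm. Deeper in, cells stop swimming and accumulate, and the signal falls to some fraction f of I₀.

The formula then returns (1/f − 1)/K where the truth is zero. That error is positive whether f reflects scattering by settled cells or just more cells in the beam, so the same pixels must go.

To keep them, she would need zero readings in her chamber from sealed anoxic dye both with settled cells at core density and without cells. Otherwise, she should outline the core in bright-field in each frame, count it as inferred anoxic, and divide the shell's oxygen by the whole drop's volume.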